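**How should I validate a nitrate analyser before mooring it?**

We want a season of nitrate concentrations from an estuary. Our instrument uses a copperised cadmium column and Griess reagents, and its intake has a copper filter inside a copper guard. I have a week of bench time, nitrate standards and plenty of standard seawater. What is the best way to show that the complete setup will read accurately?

Most people would start by pumping standards through the intake, perhaps adding a copper spike for reassurance. Your setup can pass both tests and still be badly wrong. Cadmium-reduction analysers tolerate Cu(II) below roughly millimolar levels, and can read correctly through copper in river water, standard seawater and mixtures of the two. Yet in real estuarine water, a copper filter takes away between a fifth and most of the signal, leaving a believable tidal curve.

This is known from filter assemblies in one estuarine system. Copper filters also depress readings in artificial seawater containing milligram-per-litre levels of the thiol glutathione. Other waters and copper guards cannot be assumed safe. Your copperised column is fine, but says nothing about copper upstream.

So spend the week rebuilding the intake. Fit a 0.45 µm polyethersulfone syringe filter and, to be cautious, a plastic holder and guard. You lose the antifouling action, and frequent filter swaps are the thing to try in its place.

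If the guard has to stay, test it like this:

1. Fetch fresh water from the mooring site at high tide and at low tide.
2. Get an independent, copper-free nitrate analysis of each.
3. Measure each in triplicate through plastic, then with the copper guard, then through plastic again, copying the deployment's standing times.
4. Service the analyser if the first plastic run misses the independent value.
5. If the guard pulls readings below that run by more than the replicates scatter, take it off and recheck nitrate recovery. You will have detected a bias, though not its chemistry.
6. If everything matches, accept the guard for now, and keep comparing field readings with independently analysed samples collected away from the intake.

Do not plan on a fixed correction afterwards, since the error shifts and usually worsens with salinity. Flag anything already logged through that copper filter, and deploy with plastic.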